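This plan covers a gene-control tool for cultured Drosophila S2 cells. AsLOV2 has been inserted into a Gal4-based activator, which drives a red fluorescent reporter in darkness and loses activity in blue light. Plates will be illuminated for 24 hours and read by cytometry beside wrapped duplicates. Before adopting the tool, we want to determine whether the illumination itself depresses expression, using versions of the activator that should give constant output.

A hasty analysis would see the signal fall in C450V cells and report phototoxicity. Yet C450V and the lit-state mimic I532E/A536E can both keep switching tenfold or more during daylong exposure. Removing the adduct-forming cysteine does not necessarily stop signaling, and C450A cannot be presumed safer.

Our dark-state control will therefore be Q513L, in full-length phototropin numbering, which disrupts the glutamine that relays flavin changes to the Jα helix.

1. We will run Q513L, the parent and the activator lacking AsLOV2 in light and darkness, at the working intensity for all 24 hours.
2. We will calculate (dark − background)/(light − background), using plain S2 cells for background.
3. We will accept Q513L only if its ratio is near one and its output resembles the parent's dark output, because dead protein also gives a flat response.
4. If a mutant responds while the activator lacking AsLOV2 does not, we will suspect residual switching. If both fall, we will investigate the illumination.

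Support for Q513L is limited and varies between labs, so these checks must pass in our fly cells.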